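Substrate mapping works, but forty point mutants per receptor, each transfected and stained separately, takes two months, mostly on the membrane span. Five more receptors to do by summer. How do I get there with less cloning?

I'd first test whether each span needs scanning at all, then map in blocks, which takes at most about 12 to 15 constructs per receptor.

- Replace the span with polyvaline of equal length, keeping its boundary anchors. If it reaches the surface and is still downregulated, skip that scan and try the juxtamembrane residues. The replaced side chains are dispensable, and resistant point mutants there probably just interfere.
- Alongside, make two chimeras, replacing the stalk or tail with that of a resistant protein, plus a tail with all lysines changed to arginine. Swap the span too if polyvaline traffics poorly.
- Where the span matters, replace three or four residues at a time with the resistant sequence or leucines. Long alanine runs can impair insertion.
- Make single mutants within the best block, add hits back to polyvaline to look for partial rescue, and use them to guide the next receptor.

Order the variants already cloned, or give each receptor a Golden Gate acceptor site so that new spans go in as annealed oligos. Run all five receptors in parallel, transfecting and staining in 96-well plates with one extracellular tag. Gate on the ligase marker and normalize each variant to its own inactive ligase control, so poor trafficking isn't mistaken for resistance.

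If you need every position and have a sorter, use pooled oligo libraries instead, with one cloning reaction per receptor. Transduce at an MOI below 0.3, sort surface-high and surface-low cells with and without ligase, and sequence the bins, keeping several hundred cells per variant. Allow about two months for setup, and pilot it on a receptor you've already mapped.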